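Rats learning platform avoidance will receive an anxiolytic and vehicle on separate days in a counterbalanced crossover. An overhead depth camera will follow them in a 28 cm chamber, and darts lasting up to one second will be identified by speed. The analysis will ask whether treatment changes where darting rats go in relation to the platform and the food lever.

Every dart will receive two zone labels, each coded as platform, lever, both or neither. The first will cover onset to offset, which locates fast movement but does not establish origin or destination. The second will also cover the preceding and following 1 s. Both are needed because, in this task, that small extension can render large differences undetectable and make others apparent. The same paired drug versus vehicle comparison will be applied to each labelling, with neither presumed more accurate. We will report both and identify every conclusion that changes.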